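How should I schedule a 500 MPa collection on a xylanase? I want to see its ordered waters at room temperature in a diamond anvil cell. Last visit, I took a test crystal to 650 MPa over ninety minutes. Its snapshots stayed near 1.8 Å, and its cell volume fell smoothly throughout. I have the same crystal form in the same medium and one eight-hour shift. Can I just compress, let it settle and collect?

Yes, go ahead as planned. Extra time is needed when a crystal loses diffraction on passing through a conformational transition, probably because mixed conformers spoil its long-range order. Such a crystal may benefit from spending a night well below the failure pressure before going higher. Yours kept its resolution and compressed smoothly to 150 MPa beyond your target, so there is no reason to add that wait.

Load a fresh crystal stabilized in your usual medium, and raise the pressure at about the rate that worked before. At 500 MPa, check that the pressure reading and cell dimensions have stopped changing, then record the full data set. Measure the pressure again afterward, and confirm that the volume falls on your earlier curve.

Use some of the remaining shift for an ambient data set at the same temperature and in the same medium. The medium can itself alter loops and solvent sites, so this reference lets you attribute differences in the waters to pressure. Compare the maps at matching resolution.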